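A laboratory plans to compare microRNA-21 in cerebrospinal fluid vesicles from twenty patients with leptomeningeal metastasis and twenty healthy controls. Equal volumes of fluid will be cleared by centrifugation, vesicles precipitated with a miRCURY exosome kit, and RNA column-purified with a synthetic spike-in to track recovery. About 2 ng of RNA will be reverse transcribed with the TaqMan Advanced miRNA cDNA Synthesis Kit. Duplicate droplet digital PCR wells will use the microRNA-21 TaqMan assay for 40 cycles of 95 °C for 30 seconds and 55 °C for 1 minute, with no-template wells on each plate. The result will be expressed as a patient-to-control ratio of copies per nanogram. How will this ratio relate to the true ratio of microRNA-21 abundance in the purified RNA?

The TaqMan Advanced workflow adds a poly(A) tail, ligates an adaptor, reverse transcribes the RNA and normally includes a universal preamplification. Droplet PCR therefore counts amplified cDNA, and the reported copies per nanogram are not original microRNA molecules. Ligation and amplification efficiencies also depend on sequence, which can distort comparisons between different microRNAs. Here, however, the same sequence is measured in both groups with the same input and chemistry, so the conversion factor should largely cancel. A twofold error would require a systematic twofold difference in conversion between groups. That is unlikely with column-purified RNA at about 2 ng, an input within the kit's working range.

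Droplet saturation is the other consideration. A well of roughly 20,000 droplets remains quantitative up to about 100,000 copies, because Poisson correction accounts for multiple occupancy while enough negative droplets remain. Preamplified microRNA-21 can exceed this if loaded too concentrated, which would understate the highest samples. However, overloading is evident from the near absence of negative droplets and is resolved by routine dilution of the cDNA, so it is unlikely to be a hidden bias.

Precipitation also collects some non-vesicular RNA, and patient fluid may contain more total RNA. These affect whether the result can be attributed to vesicles or translated into copies per millilitre, but neither changes a comparison defined per nanogram of the purified RNA.

The measured ratio should therefore approximate the true patient-to-control ratio in the purified RNA, with no substantial systematic inflation or compression. All samples should receive the same input measurement and preamplification, and be read at a known dilution that leaves negative droplets. The fold difference is then interpretable, although the individual copy numbers are not absolute RNA counts.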